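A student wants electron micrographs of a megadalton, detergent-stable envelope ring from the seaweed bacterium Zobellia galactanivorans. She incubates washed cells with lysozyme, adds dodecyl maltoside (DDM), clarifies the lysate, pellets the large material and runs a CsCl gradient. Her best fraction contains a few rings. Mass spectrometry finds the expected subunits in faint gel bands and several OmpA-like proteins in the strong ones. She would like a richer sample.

**1. Why might a second gradient disappoint her?**

OmpA-like proteins bind peptidoglycan, which lysozyme reaches poorly in intact cells. Surviving wall fragments probably tether them into large particles that pellet and band with the rings, and would do so again.

**2. What should she change?**

She should digest the wall after exposing and concentrating it. She lyses in 1% DDM first, clarifies at 10,000 × g and pellets at 140,000 × g for 40 minutes. She resuspends that pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme for 15 minutes at 37 °C. She then pellets again, leaving the released proteins in the supernatant, and takes the pellet to the gradient.

**3. How will she know whether it helped?**

The explanation is inferred and the evidence is limited to one species, so she should try both orders on a split culture. Ring subunits should become the dominant bands, with their identities confirmed by mass spectrometry.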